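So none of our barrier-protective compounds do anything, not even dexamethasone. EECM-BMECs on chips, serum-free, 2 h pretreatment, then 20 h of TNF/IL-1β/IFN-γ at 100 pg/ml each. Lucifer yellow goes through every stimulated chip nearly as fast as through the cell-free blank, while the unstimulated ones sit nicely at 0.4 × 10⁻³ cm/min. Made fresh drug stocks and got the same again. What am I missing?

Your stimulus is probably destroying the monolayer. Although 100 pg/ml each sounds mild, serum-free EECM-BMECs can detach overnight at even half that when these cytokines act together. Leak close to the blank suggests holes or missing cells, which would mask any partial protection.

Check the whole membrane by phase contrast before and after the assay, in case handling strips loosened cells, then stain nuclei and VE-cadherin. Next, try 1, 3, 10 and 25 pg/ml each for 6 and 20 hours. Aim for a confluent layer with two to three times baseline permeability, well below the blank. At 20 hours that probably lies between 10 and 25 pg/ml, with gaps likelier at the top end, though your line may differ.

Retest there with matched vehicle controls, giving dexamethasone (100 nM to 1 µM) a 24-hour pretreatment, since it acts through transcription. If the response is still all or nothing, use TNF alone, titrated afresh. Forskolin at 10 µM makes a useful second positive control.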